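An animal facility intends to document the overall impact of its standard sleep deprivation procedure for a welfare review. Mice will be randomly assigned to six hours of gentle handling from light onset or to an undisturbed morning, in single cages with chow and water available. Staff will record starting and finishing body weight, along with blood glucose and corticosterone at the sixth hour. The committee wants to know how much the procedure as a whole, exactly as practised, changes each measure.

**Choice of control.** Feeding and weight become confounds when an outcome is attributed specifically to missing sleep. Mice on this schedule can end about 5% lighter than normal with little additional eating, although laboratories differ and consumption can more than double. A study making that attribution should check both locally before choosing its controls.

This review asks for the procedure's total effect. Any change in eating, weight or stress is part of that effect, and equalising it would remove something the committee wants counted. Freely fed, undisturbed mice sampled at the same hour are the correct reference.

**Sampling.** We will alternate between groups at hour six and draw blood promptly, before the final weighing, to limit the influence of sampling on corticosterone.

**Estimation.** Each mouse will count as one replicate. We will compare mean glucose and mean log corticosterone between groups, and compare final weight with starting weight as a covariate. Every estimate will carry a 95% confidence interval.

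**Reporting.** We will describe the differences as effects of the whole procedure and proceed with the two groups on unrestricted chow.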